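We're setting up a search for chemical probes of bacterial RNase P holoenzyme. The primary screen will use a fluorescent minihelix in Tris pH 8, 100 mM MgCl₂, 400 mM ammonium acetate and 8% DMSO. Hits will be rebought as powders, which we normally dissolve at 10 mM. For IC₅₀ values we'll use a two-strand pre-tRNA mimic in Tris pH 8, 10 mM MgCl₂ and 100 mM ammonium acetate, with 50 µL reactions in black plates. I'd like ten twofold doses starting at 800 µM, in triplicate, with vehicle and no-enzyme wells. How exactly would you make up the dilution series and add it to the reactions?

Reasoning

What does the obvious recipe give? Reaching 800 µM from 10 mM takes 4 µL per 50 µL. With DMSO stocks, that means 8% solvent, matching the primary screen.

Does that match make it safe? I don't think so. The minihelix is one self-folding strand, supported by very high magnesium and salt. The mimic needs two separate strands to stay paired at low concentration, with a tenth of the magnesium and a quarter of the salt. DMSO weakens base pairing. A long duplex would tolerate 8%, but short pairing arms could fray or separate. That could raise background and remove cleavable substrate. Would vehicle wells fix it? They would reveal the damage without restoring the signal. I consider this a real risk, though I can't be sure without the sequences.

Could I use stronger stocks? Getting to 1% DMSO needs 80 mM, which many hits won't reach. Diluting through buffer leaves the top dose at 8% and invites precipitation. What about another solvent? PEG 200 dissolves many small aromatic compounds, and I expect it to be gentler on folded RNA in magnesium. It is not inert, so it needs a check. Its viscosity is manageable with slow pipetting.

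I would therefore dissolve the powders at 10 mM in PEG 200. Before committing them, compare 8% PEG 200 with no solvent, with and without enzyme, to confirm that baseline and rate hold. Also check that each top dose stays clear in buffer.

Put 40 µL of stock in the first tube and 20 µL of PEG 200 in nine more. Transfer 20 µL down the row, mixing thoroughly. Add 4 µL of each to 36 µL of holoenzyme mix in triplicate, preincubate ten minutes, and start with 10 µL of annealed substrate. Give vehicle and no-enzyme wells the same solvent volume. This spans 800 to 1.56 µM at a constant 8% PEG 200.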